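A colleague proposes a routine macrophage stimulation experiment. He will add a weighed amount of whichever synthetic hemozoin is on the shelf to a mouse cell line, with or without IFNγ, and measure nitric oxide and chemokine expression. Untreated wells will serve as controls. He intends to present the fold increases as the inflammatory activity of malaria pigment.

Hemozoin's potency per unit mass depends on how it was made. Loosely controlled precipitation gives nanocrystal aggregates, and these stimulate at least one mouse macrophage line more than synthetic crystals of the parasite's size. Untreated wells cannot reveal this, so his fold increases might describe only that bottle.

He should obtain a batch made by slow, stirred acidification and shown by scanning electron microscopy to contain uniform 0.8–1.0 µm crystals. Both batches should go on his cells at 5, 25 and 50 µg/ml, each with and without 100 U/ml IFNγ. He needs chemokine measurements alongside 24-hour nitrite, since agreement on one does not cover the other. Reproducible disagreement means retiring the shelf stock.

It would also be a mistake to discount his numbers as inflated. Natural pigment can draw more nitric oxide from IFNγ-treated mouse lines than acid precipitates that nobody has sized. The plan should go ahead with a natural pigment arm at equal heme doses, with any mismatch reported and the central claims then confirmed on the natural material.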